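To see whether red light changes nitric oxide in retinal cells, you move them into clear buffer and follow a fluorescent dye. But you've also changed their diet. With pyruvate, light raises the signal, without fuel it does nothing detectable, and with succinate it lowers it, possibly because the fuels enter respiration at different points.

Now take fly cells overproducing Hedgehog, a protein that uses up cholesterol as it matures. They can't make cholesterol, and their medium can run short, so a supply problem passes for poor secretion. In both cases, the provisions help write the result.

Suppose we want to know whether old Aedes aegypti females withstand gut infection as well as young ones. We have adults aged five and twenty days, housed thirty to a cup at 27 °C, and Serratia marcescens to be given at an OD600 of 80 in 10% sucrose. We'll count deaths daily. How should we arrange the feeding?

You might offer just the suspension, so that everyone has to drink it. Notice that the treatment would then be their entire provision, and whatever need it failed to meet would be scored as its effect. The suspension is our clear buffer, and clean water is our cholesterol. Mosquitoes with only this drink die sooner, so we could mistake a greater need for water for a weaker defence. They may avoid the suspension, need extra water after gut damage, or keep reinfecting themselves. Nobody knows which.

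Nor can you count on the error cancelling. Water can add a few days of life with wild-type bacteria, but nearly two weeks with an attenuated mutant, and I'd suspect that ages differ too.

So give every cup, controls included, a separate cotton feeder of sterile water, replaced daily and too far away for wicking. Offer no clean sugar beside the bacteria. Keep matched cups without water for both ages, and plate about six guts per group at 24 to 48 hours, since water may reduce intake. Then report the age difference separately for each condition.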